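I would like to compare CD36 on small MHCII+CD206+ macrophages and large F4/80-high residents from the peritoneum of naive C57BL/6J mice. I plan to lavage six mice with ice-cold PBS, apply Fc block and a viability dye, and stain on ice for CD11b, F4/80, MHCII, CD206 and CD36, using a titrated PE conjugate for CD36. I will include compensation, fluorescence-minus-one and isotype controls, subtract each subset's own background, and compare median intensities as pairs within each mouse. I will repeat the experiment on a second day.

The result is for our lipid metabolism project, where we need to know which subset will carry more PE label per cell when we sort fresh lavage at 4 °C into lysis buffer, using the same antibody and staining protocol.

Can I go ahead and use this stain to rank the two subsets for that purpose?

What you need to rank is the amount of PE each cell carries into the lysis buffer, and that is very close to what the cytometer measures. Large residents have more membrane, so they could be brighter without having a higher density of CD36. That would matter for a claim about receptor density, but extra label on a bigger cell is still extra label per cell. Likewise, CD36 held inside the cell, or an epitope hidden by bound lipid, would complicate a claim about total protein without affecting your question.

Now think about what happens to the antibody after it binds. In warm cells, CD36 could take it into endosomes, where PE might eventually be degraded, and the two subsets could do this at different rates. You are staining on ice and sorting at 4 °C, so there should be very little uptake or shedding. Some antibody may dissociate during washing and waiting, but the sort uses the same antibody and protocol, so your comparison should reflect much the same loss. The cells then go straight into lysis buffer, with no culture period in which the ranking could change.

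The more obvious way to be misled is autofluorescence, which is likely to be stronger in the large residents, together with spillover from their bright F4/80 stain. Compensation and each subset's own fluorescence-minus-one background deal with those. Antibody binding through Fc receptors should be limited by your block, and the isotype will indicate whether much nonspecific binding remains. Any PE attached that way would travel into the tube as well. Dead cells, which can soak up antibody, are excluded by your viability dye.

The small macrophages will be the scarcer population, but a median does not require huge numbers of events. Pairing within six mice removes much of the variation between animals and staining tubes, and the second day will show whether the order holds.

So yes, go ahead as planned. I am confident that this stain is a suitable way to rank the two subsets by the PE they will carry through your sort.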